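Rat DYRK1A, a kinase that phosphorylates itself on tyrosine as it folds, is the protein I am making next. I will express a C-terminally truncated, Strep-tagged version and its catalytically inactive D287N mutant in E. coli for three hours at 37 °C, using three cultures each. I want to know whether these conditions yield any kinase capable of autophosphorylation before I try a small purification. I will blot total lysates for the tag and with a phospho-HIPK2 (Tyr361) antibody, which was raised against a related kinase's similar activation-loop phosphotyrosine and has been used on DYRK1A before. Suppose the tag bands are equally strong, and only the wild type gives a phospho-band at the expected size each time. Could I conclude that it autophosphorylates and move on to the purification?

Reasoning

A band found only in the wild type would have to come from something that D287N lacks. That substitution removes the catalytic aspartate while leaving the activation-loop tyrosine in place, so the mutant still carries the site but cannot transfer phosphate to it. Could anything other than autophosphorylation produce the same difference?

The antibody was raised against HIPK2, so might it be seeing unphosphorylated DYRK1A or a bacterial protein of similar size? Both would be present in the mutant lanes too, and the equal tag bands rule out a simple difference in amount. Residue 287 also lies well outside the short stretch around Tyr321, so the substitution should not destroy the epitope on a denaturing blot. Even recognition of another activity-dependent phosphosite would still answer the question being asked.

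What about the host supplying the phosphate? E. coli has tyrosine kinases, Wzc and Etk, but they would encounter both proteins. To explain the pattern, they would have to modify the wild type and ignore a nearly identical substrate in all three pairs of cultures. That is far less plausible than DYRK1A performing its known reaction.

Does using total lysate from a 37 °C induction matter? Some of the protein may be in inclusion bodies, and the blot will not reveal the soluble or phosphorylated fraction. But phosphate transfer requires a folded catalytic site, so a signal means that at least some molecules reached a competent state. The question is only whether any did, and the small purification is itself the sensible way to learn how much can be recovered. The truncation raises no separate doubt, since a construct missing something essential would not give the band.

Yes, with that result I would be confident in concluding that the wild-type construct autophosphorylates under these expression conditions. Go ahead with the small purification as planned.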